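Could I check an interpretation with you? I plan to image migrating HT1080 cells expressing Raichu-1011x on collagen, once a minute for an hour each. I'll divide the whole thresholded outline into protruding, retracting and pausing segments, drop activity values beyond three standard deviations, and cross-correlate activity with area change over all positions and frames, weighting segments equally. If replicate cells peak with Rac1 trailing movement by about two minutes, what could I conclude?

Raichu-1011x reports the local balance of Rac1 activation and inactivation at the membrane, while area change between frames is essentially edge velocity. Cross-correlation slides one series past the other and finds the delay at which they agree best. So you are timing Rac1 activity against how fast the edge moves, and an edge can still be advancing well after its speed has peaked.

My first thought is whether one frame a minute can support a two-minute lag. Area change belongs to the interval between two images, so assigning it to either image shifts the timing by 30 seconds. Assigning it to the midpoint removes that offset, and it is too small to reverse your result anyway. Protrusion and retraction in these cells generally unfold over several minutes, and an hour gives you repeated events at many positions. You can therefore resolve the order, although I would quote the delay only to about the nearest minute.

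The processing seems reasonable for that purpose. A three-standard-deviation cut should remove only a small fraction of values and has no obvious way to create a consistent delay. Using the whole outline with equal weights means the answer describes the average segment, with retractions contributing as well as protrusions.

If replicate cells show that positive peak, you can conclude that local Rac1 activity is coupled to edge movement and, on average, follows changes in edge velocity by roughly two minutes. Show the curve for each cell and use cells as the unit for your error estimates. The timing fits a role for Rac1 in sustaining protrusion, or feedback from the advancing edge and its new adhesions, and it argues against the peak of Rac1 activity being the trigger. Whether Rac1 is needed to start a protrusion is a separate question, which you would answer by acutely inhibiting it.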